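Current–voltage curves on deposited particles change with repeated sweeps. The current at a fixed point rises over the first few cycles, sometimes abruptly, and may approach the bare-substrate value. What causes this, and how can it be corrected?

Most likely the probe is gradually pressing through the particle or slipping off it, so that you end up measuring the substrate. Creep or drift gives a steady rise, while puncture or displacement gives a jump. The next candidate is electrical damage, where heating or breakdown opens a conducting path. The third is wear of a ligand or contamination layer, although this usually levels off below the substrate current unless the particle is itself highly conductive.

To separate them, image a fresh particle gently, record one small sweep, hold the tip there at zero bias for the duration of your usual series, and sweep again. A rise without sustained bias points to mechanics or drift. If it takes larger sweeps to produce the rise, the cause is electrical. Image again afterwards, looking for a missing, shifted or flattened particle, and check the tip on bare substrate.

For a mechanical problem, use a soft conductive lever of about 0.2 N/m and the lowest load that gives stable contact, typically 1 to 5 nN. Locate particles in tapping or force-curve mode, let drift settle for 30 to 60 minutes, and retract between brief sweeps. Anchor loose particles with a short linker suited to their surface.

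For electrical damage, start at ±50 to 100 mV and widen the range only while successive curves overlap. Limit the current to around 10 nA, or add a series resistor of 10 to 100 megohms and account for its voltage drop. Dry nitrogen reduces electrochemistry and capillary force. If surface residue is responsible, wash the particles further and use a clean probe. A change that resets reproducibly under reverse bias may be real resistive switching.

For existing data, use the first sweep at each location and flag any already at the substrate value, since averaging mixes intact and altered contacts. If stable curves remain impossible, take one sweep each on many fresh particles, or measure a film across interdigitated electrodes.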